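A sum with several contributors will mislead me if I label it with only one. I see this twice in my reading.

Drug disappearing from a liver enzyme preparation gets labelled metabolism, although some goes missing even without the necessary cofactor. That background differs between preparations, for reasons unknown, so each needs its own control.

Protein sedimenting from gently extracted mitochondria gets labelled aggregate, although sonication can keep much of a membrane protein out of the pellet. Possibly that portion is only loosely assembled or still in membranes.

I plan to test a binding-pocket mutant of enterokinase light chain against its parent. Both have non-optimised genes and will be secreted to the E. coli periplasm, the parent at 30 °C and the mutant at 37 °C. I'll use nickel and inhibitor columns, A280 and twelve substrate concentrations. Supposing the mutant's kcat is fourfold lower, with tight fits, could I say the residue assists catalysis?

My sum is A280, and my label is "active enzyme". Impaired molecules would sit in it as background loss sits in depletion, or dispersible protein in the pellet, though the mechanisms differ. They would pull kcat down without spoiling the fit.

So I couldn't say that. Expression temperature, like codon usage, can move this enzyme's apparent kcat severalfold even after the inhibitor column, probably through misfolding. And I have no blank to subtract.

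My genes already match, so I'll express both at 30 °C, scaling up if the mutant yields poorly. I'll make independent preparations, titrate their active sites and report the active fractions. Before claiming a catalytic role, I'll remake the pair at 37 °C and check that the ratio persists.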